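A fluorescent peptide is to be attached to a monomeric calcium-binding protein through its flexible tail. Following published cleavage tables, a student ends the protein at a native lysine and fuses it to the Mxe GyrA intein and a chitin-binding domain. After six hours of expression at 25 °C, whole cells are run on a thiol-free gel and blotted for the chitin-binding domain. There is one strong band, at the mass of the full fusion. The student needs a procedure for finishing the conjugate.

Keep the lysine construct and proceed normally. Junctions ending in Lys, Arg or Gln cause trouble when they hydrolyze during expression, which at 25–37 °C can waste up to about half of the fusion. For that reason Gly is a good first choice for an untested flexible junction, although experience varies between laboratories and each construct needs checking. Hydrolysis, however, leaves free tagged intein, which would appear as a second, smaller band. This blot shows only full fusion, so there is no loss for a glycine substitution to prevent.

1. Grow the preparative culture under the same conditions, and save a harvest sample to confirm that it behaves the same way.
2. Lyse the cells in thiol-free buffer, bind the cleared lysate to chitin and wash the beads, still without thiols.
3. Add 200 mM MESNA in strongly buffered HEPES, pH 7.4, and leave for at least 12 hours at room temperature.
4. Elute the protein and run a sample of the beads on a gel. If much uncleaved fusion remains, extend the incubation.
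5. Confirm the thioester by mass spectrometry. It should be 124 Da heavier than the same fragment with a free carboxyl end.
6. Verify that the peptide has a free, reduced N-terminal cysteine. Set up a small ligation with both reactants as close to 1 mM as solubility allows, and follow product formation by gel or mass.
7. Scale up once the yield is adequate, and purify the conjugate. Unreacted fragments can be recovered for another round, provided their reactive ends remain intact.
8. Assay calcium binding to confirm that the added cysteine, peptide and dye have preserved function.

To size the culture, multiply the fusion expressed per liter by the fractions intact, thiolyzed and ligated. Here the first fraction is close to one, so any effort at improvement belongs with the other two.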